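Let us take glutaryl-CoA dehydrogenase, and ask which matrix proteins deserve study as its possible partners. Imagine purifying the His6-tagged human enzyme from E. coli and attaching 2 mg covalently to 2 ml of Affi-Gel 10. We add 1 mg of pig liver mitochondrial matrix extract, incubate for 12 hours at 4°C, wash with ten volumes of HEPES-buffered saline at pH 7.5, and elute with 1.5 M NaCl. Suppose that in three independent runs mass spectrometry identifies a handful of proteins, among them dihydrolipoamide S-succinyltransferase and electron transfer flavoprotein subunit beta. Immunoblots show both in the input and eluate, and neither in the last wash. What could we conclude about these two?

My first question is what else this column offers a protein. Any surviving succinimide esters could capture matrix proteins, but those bonds would withstand salt, costing yield without creating hits. Hydrolysed esters matter more, because they leave carboxylates that could act as a weak cation exchanger, and 1.5 M NaCl would release whatever they held. Twelve hours allows ample time for such sticking, and a clean last wash only shows that unbound protein was cleared.

How much would that explain? To account for both hits, the support would have to hold them through ten volumes of saline, which suppresses weak ionic binding to hydrophilic agarose. I can imagine some background, particularly for the rather basic ETFB, but indiscriminate sticking should yield many abundant matrix proteins. Here there are a handful, including two immediate metabolic neighbours. ETF accepts electrons from the dehydrogenase, and DLST belongs to the 2-oxoadipate dehydrogenase complex that makes its substrate. That would be a considerable coincidence for bead binding alone.

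I also wonder about bacterial proteins carried over with the His6-tagged bait, since E. coli has a DLST homologue. They should mostly be covalently fixed, however, and peptide sequences would distinguish them from pig proteins.

I would conclude that DLST and ETFB are reproducibly retained by the column and deserve study as candidate partners. Direct binding and association in living mitochondria remain unproven, since either could arrive within its own complex. I would next compare quenched beads and an unrelated His6-tagged bait, then test binding with purified proteins.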